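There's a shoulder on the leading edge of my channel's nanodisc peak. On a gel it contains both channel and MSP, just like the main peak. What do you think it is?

My best bet is discs carrying two channels, especially if you assembled with only a small excess of MSP. Next would be oversized discs with extra lipid, followed by discs sticking together. All three would give you both bands.

The quickest check is to compare the channel to MSP band ratio across the fractions on your existing gel. A higher ratio in the shoulder suggests double occupancy, although empties in the main peak can have the same effect. A similar ratio points to extra lipid or paired discs. Then reinject the shoulder without concentrating it. If it moves back to the main position, the association is reversible. If it stays put, negative stain should distinguish large single discs from pairs.

For double occupancy, assemble at 10 to 20 MSP per channel, scaling the lipid with the MSP, and remove the empties using the channel's tag. For oversized discs, try 15 and 30% less lipid, since the channel displaces some. For sticking, keep the sample dilute and include at least 150 mM salt. If the shoulder survives all that, the channel may be cramped and need a larger scaffold, such as MSP1E3D1 or MSP2N2.

If the shoulder is small, this prep is probably still usable. Pool the centre and trailing side of the main peak, and collect smaller fractions next time for a cleaner cut.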